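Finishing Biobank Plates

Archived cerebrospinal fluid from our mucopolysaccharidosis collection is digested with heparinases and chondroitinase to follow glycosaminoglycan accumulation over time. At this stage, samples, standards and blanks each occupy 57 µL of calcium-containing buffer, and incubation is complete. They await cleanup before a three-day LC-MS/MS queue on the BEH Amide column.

1. Mix 3 µL of 50 mM EDTA into each completed digest. The resulting 2.5 mM excess binds calcium, the presumed cause of rapid separation loss on this column. Poorly separated isomers can read high.
2. Hold at 95 °C for 10 minutes, sealed. This stops digestion but leaves calcium behind, so it cannot replace step 1.
3. Centrifuge, then ultrafilter using regenerated cellulose, because polyethersulfone and polypropylene plates may release PEG-like material.
4. Inspect isomer separation in pooled controls daily, since support for the protection is anecdotal.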